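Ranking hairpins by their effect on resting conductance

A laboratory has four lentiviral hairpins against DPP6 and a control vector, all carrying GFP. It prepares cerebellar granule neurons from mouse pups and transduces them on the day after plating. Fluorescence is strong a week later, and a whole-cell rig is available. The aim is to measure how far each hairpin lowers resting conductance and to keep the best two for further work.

The most important choice is the age of the cultures. Bright GFP shows that the vector is expressed, but at 8–10 days in vitro these neurons are still changing electrically. They stabilise at about two weeks, when DPP6 knockdown changes conductance much more. An earlier screen can therefore discard a working hairpin. Same-day controls correct for drift, and dividing by capacitance corrects for size, but neither recovers an effect that has yet to develop.

1. Book days 14–18, counted from plating. Arrange feeding and spare coverslips to last that long, and obtain extra cells from extra preparations.

2. Confirm maturity in control-vector cells. They should fire strongly and repetitively during current steps without sodium channel blockers, and resting potential and input resistance should no longer trend across days. With an unfamiliar protocol, first pilot control and knockdown cells near days 10, 14 and 18, then fix the window.

3. Interleave all five vectors. Apply small steps near rest and calculate G = ΔI/ΔV, where picoamperes divided by millivolts give nanosiemens. Also record capacitance, resting potential and threshold current.

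4. Check the phenotype. Expect depolarisation, higher input resistance, unchanged capacitance and a severalfold lower threshold current. Good hairpins may tie near a conductance floor, very roughly 1 nS, which you should estimate from your own cells.

5. Check specificity. The control-minus-knockdown current should rectify outwardly and reverse near the potassium equilibrium potential. Sensitivity to pH 6.0, zinc or muscarine should disappear, as expected for loss of a TASK-3-like current. Judge acid block by conductance, since acid also blocks sodium channels and confounds threshold. Hairpin-resistant DPP6 should restore the resting properties.

The evidence for this timing is qualitative and comes from one laboratory. It does not establish the size of the early underestimate, separate maturation from longer hairpin exposure, or show that rankings change with age. The pilot lets you check the window in your own cultures.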